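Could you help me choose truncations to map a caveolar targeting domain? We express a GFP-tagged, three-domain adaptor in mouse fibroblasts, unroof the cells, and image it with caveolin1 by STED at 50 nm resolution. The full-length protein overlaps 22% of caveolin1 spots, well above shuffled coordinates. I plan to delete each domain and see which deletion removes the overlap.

Most people would clone the deletions and compare their two-color overlap. That could map a clathrin-binding domain by mistake. Caveolae often adjoin clathrin-coated structures, and at your resolution a protein on a clathrin rim overlaps the caveola next door. Shuffling destroys that adjacency, so the overlap still beats chance. Both a real subset-specific partner and a clathrin protein can mark about a fifth of caveolae. Establish where the full-length adaptor sits first.

1. Unroof and fix as before, then label three targets in the same sample. Use an Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete the first two at 775 nm and the third at 592 nm.
2. Prepare parallel samples with tagged cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.
3. Score each caveola for above-background adaptor within about 75 nm of its center. Occupancy is positive caveolae divided by all caveolae scored. Score clathrin structures and their rims too.
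4. Recalculate occupancy for caveolae near and far from clathrin, dividing them at 100–150 nm from its edge. This is the key comparison, but the split is unvalidated, so try several cutoffs.
5. Average about 100 aligned caveolae and compare the adaptor's radial profile with caveolin1. Look at single spots as well, since averaging dilutes a subset.
6. Proceed if the signal follows caveolae, persists far from clathrin, and exceeds both chance and dynamin2. Confirm with an antibody to the endogenous adaptor. Overlap confined to clathrin's neighbors remains unproven and calls for correlative platinum replica electron microscopy.
7. Image the deletions with the same three labels, using occupancy far from clathrin as your readout.

A domain needed for caveolar targeting should lower that readout when deleted. If a deletion only removes signal at and beside clathrin, it points to clathrin recruitment instead.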